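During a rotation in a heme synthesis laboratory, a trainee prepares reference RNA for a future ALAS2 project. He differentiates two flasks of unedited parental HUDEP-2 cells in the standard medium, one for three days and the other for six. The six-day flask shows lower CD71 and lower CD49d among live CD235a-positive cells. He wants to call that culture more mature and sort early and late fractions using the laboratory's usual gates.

**When would lower CD71 and CD49d be an unsafe guide to maturity?**

They can mislead when erythroblasts are short of heme or loaded with iron, as in an ALAS2 mutant. A single disturbance may then depress both markers even though the cells look younger. Such cultures need staging by morphology, checked by rescue, with an earlier wild-type harvest as the stage control.

**Does that concern apply to these flasks?**

It does not. Both contain unedited cells in standard medium, and they differ only in time spent differentiating. This is the normal process for which the markers were calibrated. He can conclude that the six-day culture is more mature, without adding a rescue arm or an iron workup.

**How should he collect and describe the fractions?**

He should exclude dead cells and doublets, select CD235a-positive events, and use identical settings for both flasks. He can then sort cells high in both markers as the earlier fraction and cells low in both as the later one, check purity, and record the gates and harvest days.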